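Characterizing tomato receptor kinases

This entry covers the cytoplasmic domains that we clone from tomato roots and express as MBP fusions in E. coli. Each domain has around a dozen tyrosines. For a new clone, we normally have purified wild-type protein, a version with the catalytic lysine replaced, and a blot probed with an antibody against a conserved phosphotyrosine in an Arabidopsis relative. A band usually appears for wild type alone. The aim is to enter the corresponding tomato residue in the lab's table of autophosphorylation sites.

1. Replace the target tyrosine with phenylalanine before entering any site. This is the control that matters most. The lysine mutant loses all autophosphorylation, so it goes blank even when the antibody binds a different phosphotyrosine. Conservation of the epitope, published use in Arabidopsis and repeat blots leave that possibility open.

2. Express wild type, the lysine mutant and the site mutant under the same conditions, and run them together. Differences in induction can otherwise change phosphorylation.

3. Probe matched blots with each candidate antibody, a general phosphotyrosine antibody and anti-MBP. Select reagents by their behavior on this panel, because a product label does not establish performance on a tomato protein.

4. Calculate (phospho-signal minus lysine-mutant background) divided by the MBP signal of the fusion band. This keeps poor expression from looking like lost phosphorylation. Omit the ratio when the MBP signal is near background.

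5. If the site mutant keeps its band, mark the antibody as not site-specific. Do not use the difference from wild type as site occupancy, because the substitution may also change kinase activity. The share of wild-type signal arising elsewhere remains unknown.

6. If the site mutant loses its band, inspect the general phosphotyrosine blot. Continued phosphorylation at other tyrosines supports entering the site for this protein and expression system. If both blots are blank, the mutant may simply be inactive.

7. Resolve ambiguous cases by tandem mass spectrometry when the position matters, since fragment ions can locate the phosphate without the antibody.

8. Until then, enter "tyrosine autophosphorylation, residue not identified" with the antibody's name. The original blot still shows that the domain folded into an active enzyme. Avoid ranking family members by band strength, as their available tyrosines differ, and repeat the controls for protein made in plants, where other kinases can contribute.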